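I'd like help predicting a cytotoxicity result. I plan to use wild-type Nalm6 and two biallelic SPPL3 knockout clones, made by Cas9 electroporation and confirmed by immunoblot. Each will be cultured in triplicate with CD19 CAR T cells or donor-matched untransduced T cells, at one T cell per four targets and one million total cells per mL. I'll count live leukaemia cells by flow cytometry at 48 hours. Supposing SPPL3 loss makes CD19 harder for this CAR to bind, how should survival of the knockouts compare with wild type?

CAR T cells need to engage enough CD19 to trigger killing and their own expansion. SPPL3 cleaves Golgi glycosyltransferases, so losing it increases glycosylation of surface proteins, which can obscure an epitope while leaving CD19 on the cell. Weaker binding should mean fewer productive contacts. At one T cell per four targets, each effector must kill repeatedly, so that disadvantage should accumulate over 48 hours.

The clones might grow at slightly different rates from wild type, but your untransduced cultures account for this, along with background killing by donor T cells. Divide each line's absolute live count with CAR T cells by its own count with untransduced cells. Agreement between the two clones would also make a clonal quirk less likely.

Both knockouts should therefore show higher normalised survival than wild type. Expect partial resistance, with some killing remaining and the size of the gap depending on how much binding is lost.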